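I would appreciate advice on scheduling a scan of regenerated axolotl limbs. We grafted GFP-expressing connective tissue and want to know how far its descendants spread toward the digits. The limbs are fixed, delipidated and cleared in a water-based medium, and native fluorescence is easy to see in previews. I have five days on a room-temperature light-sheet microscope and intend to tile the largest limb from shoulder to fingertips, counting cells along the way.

Your scan runs along the very axis you want to compare. The digits will wait five days, and GFP fades at room temperature even without illumination. Faint distal cells could go uncounted and mimic limited spread, however low you set the laser.

Supplement your medium with EDTP (Quadrol, which is not EDTA) at 1 g per 99 g, then measure refractive index and pH. This should brighten GFP and slow its loss. Stay at 1%, since more can change tissue dimensions.

Equilibrate the limb in darkness at 25 °C, with daily changes. A day is an untested starting point for millimeter-thick tissue. Mount it in 2% agarose prepared in that medium, set it at 4 °C, and fill the chamber with the supplemented medium to prevent washout.

Evidence over several days is thin, so rehearse on adjacent sections in supplemented, plain and pH-matched media. Include areas imaged only at the beginning and end to distinguish storage losses from bleaching. Some dimming may remain, so use modest exposure and rescan the first shoulder tile before interpreting any gradient.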